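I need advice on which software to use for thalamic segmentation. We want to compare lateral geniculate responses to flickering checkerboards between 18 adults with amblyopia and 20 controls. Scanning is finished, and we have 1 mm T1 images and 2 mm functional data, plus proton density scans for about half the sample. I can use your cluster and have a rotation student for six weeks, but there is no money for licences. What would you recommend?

I would use FreeSurfer's thalamic nuclei segmentation. It is free, labels the lateral geniculate nucleus (LGN) from 1 mm T1 images, and suits a six-week project. Anatomical masks also avoid selecting voxels by a response that amblyopia may weaken.

1. In week one, run recon-all and then segment_subregions thalamus (version 7.3 or later) on a few people, allowing several hours each. Then submit all 38, using one version and only the T1 images.
2. In weeks two and three, have the student inspect every mask blind to group and trace the LGN on the proton density scans as an independent check. Expect roughly 100 to 250 cubic millimetres per side, with automated masks often larger.
3. In week four, check functional alignment and resample the masks to 2 mm, keeping voxels at least half inside the nucleus.
4. Use the remaining time to extract mean responses from unsmoothed data and compare groups. Compare volumes too, since a smaller LGN can mimic a weaker response through partial volume effects.

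In a nucleus this small, the outline may affect one group more than the other. Declare FreeSurfer primary beforehand, repeat the comparison changing only the mask to a common atlas, and report both estimates with confidence intervals. Claim a difference firmly only if its direction and rough size hold.

If the masks consistently disagree with the tracings, try HIPS-THOMAS, which is also free and accepts standard T1 images. The Jülich atlas in FSL provides the common mask and a quick fallback, though it captures individual anatomy less well.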